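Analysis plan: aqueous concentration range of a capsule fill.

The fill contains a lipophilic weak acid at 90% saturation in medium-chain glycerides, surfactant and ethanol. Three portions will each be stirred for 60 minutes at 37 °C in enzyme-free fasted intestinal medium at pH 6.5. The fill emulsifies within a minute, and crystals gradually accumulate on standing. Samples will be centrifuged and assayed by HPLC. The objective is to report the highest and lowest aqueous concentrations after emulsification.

Most analysts would sample once the emulsion has formed and again at the end of the hour, and that is the appropriate design here. An endpoint can miss the minimum when a heavily loaded medium-chain formulation is digested, because drug may pass into dense oil and precipitate within minutes of lipase addition and then partly return. This medium contains no enzyme, so that digestion-driven fall and recovery cannot occur. Gradual crystallisation will lower the aqueous concentration over time.

The first sample will therefore be taken on complete emulsification and reported as the high value. The 60-minute sample will be reported as the low value. No extra early sample or lipase inhibitor is needed.

Both will be centrifuged at 9,800 g and 37 °C for 15 minutes, and uncentrifuged aliquots will supply the totals. Percent aqueous will be calculated as 100 × supernatant concentration / total concentration. The mean and standard deviation across the three vessels will be given for each time, noting that the supernatant includes drug carried in droplets and micelles.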